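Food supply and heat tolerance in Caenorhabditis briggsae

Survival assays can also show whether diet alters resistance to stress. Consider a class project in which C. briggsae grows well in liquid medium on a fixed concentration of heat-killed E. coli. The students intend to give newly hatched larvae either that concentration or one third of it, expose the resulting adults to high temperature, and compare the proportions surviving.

Rear all the larvae on the established concentration, then wash the young adults and feed the two diets for a set period before the challenge. Heat-killed food can leave almost no margin for growth. In C. elegans, halving it can cause dauer arrest, although live food may tolerate roughly thirtyfold dilution. Early restriction could therefore mean comparing stress-resistant larvae with adults. Evidence for this threshold is slight, and it may differ in C. briggsae. Restrict from hatching only if a weeklong pilot with the same food batch shows nearly all larvae maturing.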